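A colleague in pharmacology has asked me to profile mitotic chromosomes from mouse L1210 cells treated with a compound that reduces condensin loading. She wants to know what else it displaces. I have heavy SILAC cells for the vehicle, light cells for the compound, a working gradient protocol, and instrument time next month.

I should isolate treated and vehicle chromosomes separately and match them by DNA before any normalization. The usual equal-cell mix assumes equal survival, but chromosomes lacking condensin apparently fall apart more readily. Losing around half would make the compound seem to strip off nearly everything. I couldn't rely on H4 to undo that, perhaps because contaminants don't decline along with the chromosomes.

I'll aim for about 80% mitotic cells, grow surplus treated cells, and pool about three identical preparations per side. Each pool gets a PicoGreen reading in the linear range, before sample buffer. The smaller pool sets the mass m, and I take m/c of each, c being its DNA concentration. If core histones come out near one, I report log2(R_protein/R_H4), with R as treated/vehicle. If they don't, I recheck the assay and consider real histone loss.

The support is narrow, coming from condensin depletion in one chicken line. I'll therefore pilot DNA yield per mitotic cell, since comparable recovery would make early mixing acceptable. Important hits will need imaging in whole cells.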